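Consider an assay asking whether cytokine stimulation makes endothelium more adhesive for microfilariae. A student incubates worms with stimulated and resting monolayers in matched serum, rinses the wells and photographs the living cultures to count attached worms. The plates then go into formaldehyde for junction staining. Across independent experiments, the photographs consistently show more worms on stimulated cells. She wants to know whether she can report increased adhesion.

She can, with the usual paired analysis. Aldehydes mislead when applied before binding, because they can raise adherence tenfold or more. Tests of cell activity therefore need unfixed, verifiably inactive monolayers. Her photographs preceded fixation, which cannot have affected the counts. She should calculate ln(stimulated count/resting count) for each experiment, then exponentiate the mean and its t-based confidence limits. An interval above one supports increased adhesion. Laboratories differ on the fixation effect, so compare fixed, azide-treated and live cells yourself before using fixed cells as a binding surface.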